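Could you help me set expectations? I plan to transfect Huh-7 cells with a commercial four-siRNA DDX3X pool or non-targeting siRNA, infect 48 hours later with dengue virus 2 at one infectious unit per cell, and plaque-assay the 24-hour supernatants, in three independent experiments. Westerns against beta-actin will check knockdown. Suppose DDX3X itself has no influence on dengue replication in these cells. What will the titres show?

If I imagine this ending in a false claim that DDX3X affects dengue, despite clean Westerns and three agreeing experiments, I trace it back to the siRNA sequences. Each guide can partly repress unrelated transcripts through its seed. The non-targeting siRNA has different seeds, the Western reports only DDX3X and actin, and repeats reproduce the same bias. How likely is that to matter? Pooling dilutes each seed, so small shifts are plausible, but a severalfold change would need substantial repression of something dengue depends on or is restricted by. That happens, though I would expect it in a minority of pools.

I also wonder about cell number, since DDX3X depletion can slow growth and equal-protein Westerns would hide it. A 20–30% deficit would barely show in a plaque assay. Halving the cells would matter, so I would count parallel wells at infection.

I therefore expect similar titres with both treatments, roughly within twofold, although a small, reproducible offset in either direction would not surprise me. If a difference appears, I would attribute it to DDX3X only after reproducing it with individual siRNAs and reversing it with siRNA-resistant DDX3X.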